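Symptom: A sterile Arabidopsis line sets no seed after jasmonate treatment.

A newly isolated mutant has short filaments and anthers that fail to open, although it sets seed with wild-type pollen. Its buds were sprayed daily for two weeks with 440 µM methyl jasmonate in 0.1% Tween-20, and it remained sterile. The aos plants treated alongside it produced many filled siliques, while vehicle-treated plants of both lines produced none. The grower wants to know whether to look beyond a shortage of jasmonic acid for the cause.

Compare the mutant with the aos plants that received the identical treatment. They recovered and it did not, so accept the negative result and look beyond jasmonic acid supply.

Failed sprays become misleading when the test substance is an amino acid conjugate. Even the active hormone JA-Ile scarcely restores fertility by that route, probably because little reaches the enclosed anthers, and success with methyl jasmonate cannot vouch for it. Here the test substance is methyl jasmonate itself, which rescues dependably and has just done so in the neighbouring pots. There is no need to add a JA-Ile group or develop another way of applying it.

Proceed in the ordinary way:

1. Check that you scored flowers that were young buds during treatment. Flowers already open when spraying began are too old to respond.
2. Record the number of responding plants and the filled siliques per plant for each line and treatment. Disregard a stray silique that does not recur, since it may come from outside pollen.
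3. Report that methyl jasmonate does not restore the mutant's fertility under conditions that rescue aos. A simple block in jasmonic acid synthesis is therefore unlikely.
4. Maintain the mutation by crossing with wild-type pollen, and let the offspring self to obtain a segregating family.
5. Grow some of that family on methyl jasmonate plates beside wild type, with untreated plates for comparison. Transfer the seedlings to soil and see whether resistance to root inhibition goes with sterility.
6. If the traits go together, examine jasmonate perception, starting with COI1. If the roots respond normally, consider a stamen-specific step downstream or a defect unrelated to jasmonate.
7. Map the mutation and confirm the responsible gene by complementation, because the spray result narrows the possibilities without identifying it.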